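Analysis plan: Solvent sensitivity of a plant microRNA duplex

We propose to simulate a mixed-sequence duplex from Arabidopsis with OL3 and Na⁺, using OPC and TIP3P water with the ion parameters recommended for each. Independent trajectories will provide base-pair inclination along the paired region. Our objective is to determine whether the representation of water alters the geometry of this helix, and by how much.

The conventional analysis assigns any difference between the two setups to water, overlooking that the sodium parameters change as well. In alternating CG RNA with OL3 and K⁺, ion parameters account for much of the higher inclination in SPC/E relative to TIP3P. That does not tell us which component matters more for our sequence, cation and water pair, so the design will measure each.

1. We will run the two matched setups in replicate, with identical box size and ion numbers. OPC and its ions will be designated A, and TIP3P and its ions B. If the gap is no larger than the replicate spread, we will report no resolved difference and stop.

2. For a larger gap, we will add OPC with ion set B and TIP3P with ion set A. These crossed systems are what separate the causes, and they will retain the same box size and ion numbers. Each combination will be run for 1 μs per replicate.

3. Inclination will be averaged after equilibration, omitting the two terminal base pairs at each end. The mean in water w with ion set p will be written I(w,p).

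4. Sodium ions will be counted within about 3.5 and 6.3 Å of the RNA to show whether binding follows the ion set.

5. The average ion effect will be calculated as [I(A,A) − I(A,B) + I(B,A) − I(B,B)]/2. The average water effect will be I(A,A) − I(B,B) minus that quantity. The individual swaps, I(A,A) − I(A,B) and I(B,A) − I(B,B), will also be compared with each other.

6. We will attribute the gap to water if inclination stays with the water model, and to the ions if it moves with the ion set. An intermediate result, or swaps that disagree beyond replicate noise, will be attributed to both.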